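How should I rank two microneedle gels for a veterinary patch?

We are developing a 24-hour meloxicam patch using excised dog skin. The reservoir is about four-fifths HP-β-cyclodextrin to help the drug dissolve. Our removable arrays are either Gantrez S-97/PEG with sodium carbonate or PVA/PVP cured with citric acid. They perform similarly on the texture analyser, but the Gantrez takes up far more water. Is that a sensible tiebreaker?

No. Rank them by whether they withdraw intact after a day beneath your reservoir, and only then by permeation, which water uptake does not reliably predict.

I would favour the PVA/PVP. As the reservoir dissolves, it soaks the needles in HP-β-cyclodextrin, and Gantrez/PEG can then leave its tips behind. A texture analyser working on dry arrays cannot see this. The mechanism is unproven and the frequency unknown, so check directly.

Set up four replicated groups in dog skin, giving each gel either the real reservoir or one in which glucose replaces the cyclodextrin. Glucose resembles cyclodextrin's building blocks but forms no inclusion complexes. After 24 hours, put each array and its site under magnification without wiping. Specks in the holes may be tips, so look for corresponding stumps before calling them meloxicam.

Score each array as 100 × needles without tips / starting needles. If both reservoirs cause losses, review cure, swelling and peeling. If only cyclodextrin does, drop that gel. Keep the cyclodextrin, since removing your solubiliser may wipe out delivery.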